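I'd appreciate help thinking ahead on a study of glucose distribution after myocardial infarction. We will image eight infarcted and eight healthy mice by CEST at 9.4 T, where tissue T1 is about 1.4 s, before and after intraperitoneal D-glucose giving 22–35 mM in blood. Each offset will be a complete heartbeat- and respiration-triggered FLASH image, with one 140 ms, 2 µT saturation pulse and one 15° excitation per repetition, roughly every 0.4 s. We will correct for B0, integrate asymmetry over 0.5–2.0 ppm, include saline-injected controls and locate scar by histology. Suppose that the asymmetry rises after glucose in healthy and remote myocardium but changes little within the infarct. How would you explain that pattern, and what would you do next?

I first wonder whether 140 ms provides enough saturation. With a 1.4 s T1, 0.4 s repetition and 15° excitation, roughly 70% carries over between repetitions. Contrast therefore builds to perhaps two or three times the single-pulse effect, allowing for spillover. Weak saturation also wouldn't selectively erase the infarct response.

Would baseline errors cancel? Glucose could change heart or breathing rate differently from saline, altering repetition time and shifting asymmetry by an amount comparable to the glucose signal. However, infarct and remote tissue share each image's timing, so both should shift in the same direction. That threatens absolute changes much more than their regional difference.

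The infarct also has different relaxation, but its longer T1 and T2 should preserve or increase glucose contrast, rather than abolish it.

I would therefore explain the pattern as less glucose accumulation in the infarct, most likely from poor delivery to tissue that has lost viable myocytes. It does not establish lower glucose metabolism. Next I would compare infarct with remote tissue within each heart, check trigger intervals across offsets and scans, and register perfusion and late gadolinium images to histology. A glucose time course would distinguish delayed arrival from persistently low accumulation.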